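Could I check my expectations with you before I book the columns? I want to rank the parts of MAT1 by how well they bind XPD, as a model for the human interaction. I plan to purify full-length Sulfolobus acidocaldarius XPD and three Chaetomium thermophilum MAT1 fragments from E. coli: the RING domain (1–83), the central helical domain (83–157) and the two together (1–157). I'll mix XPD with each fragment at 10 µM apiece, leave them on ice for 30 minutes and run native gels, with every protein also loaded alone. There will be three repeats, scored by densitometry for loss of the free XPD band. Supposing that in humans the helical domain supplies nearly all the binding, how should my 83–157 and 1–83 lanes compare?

Loss of the free XPD band reports that less protein has migrated to its usual position. A stable complex can cause that, but so can precipitation, retention in the well or nonspecific association between oppositely charged proteins. Conversely, a weak complex can dissociate during the run and leave the band unchanged. At 10 µM of each partner, a dissociation constant of 1 µM would put roughly 70% of XPD in complex at loading, so reasonably tight binding should be visible.

Using fungal MAT1 is a small concern in itself. Chaetomium has a conserved eukaryotic TFIIH, and the division of labour between its MAT1 domains is likely to resemble that in humans.

The source of XPD matters much more. Sulfolobus is an archaeon with neither MAT1 nor TFIIH, and its XPD works as a standalone helicase. Eukaryotic MAT1 docks on the XPD Arch domain. The archaeal enzyme has an Arch domain too, but it is highly diverged and has been under no selection to present a MAT1-binding surface. The shared fold therefore gives little reason to expect binding. Without that site, every mixture would resemble its separately loaded components superimposed, and any modest band loss could reflect fragment charge or stickiness. The planned controls could all look normal without exposing this problem.

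The 83–157 and 1–83 lanes should therefore look much alike, with essentially undiminished free XPD and no specific complex, and 1–157 should behave similarly. That would hold even if the helical domain supplies nearly all the human binding. Before the columns are booked, the XPD should be changed to the Chaetomium protein, or both partners to the human ones. With a matched pair, 83–157 and 1–157 should deplete free XPD and give a shifted band, while 1–83 should resemble XPD alone.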